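An error bar leaves out whatever the repeats held constant.

Repeated simulations of one protein may consistently favour one force field, or set of rules for atomic forces. Yet proteins can differ more than force fields do, so the ranking is less secure than it appears.

Likewise, a spectrometer can give tightly repeatable readings of crop water status while another, with different optics, reads consistently higher or lower, possibly through stray light. Neither instrument's own repeats reveal the offset.

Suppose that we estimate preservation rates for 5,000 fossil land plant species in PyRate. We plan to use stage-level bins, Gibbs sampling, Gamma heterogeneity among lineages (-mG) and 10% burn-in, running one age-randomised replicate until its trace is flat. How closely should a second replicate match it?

Here too, precision is judged from inside one run, which cannot show how far another would move.

| Case | Repeated | Held constant |
|---|---|---|
| Force fields | Simulations | Protein |
| Crops | Readings | Optics |
| Fossils | Posterior samples | Ages and starting state |

The intervals may therefore be too narrow, and the second replicate could fall well outside them, in either direction.

On some large marine datasets, Gibbs sampling with -mG gives stable-looking replicates with very different preservation rates, probably through poor mixing. For plants this is a suspicion, which long independent chains on identical ages would test. Unlike an optical offset, the error cannot be calibrated away. Unless those chains agree, drop -mG and state that lineage differences are ignored. Run ten replicates until every effective sample size exceeds 200, and overlay their rates before pooling. On a manageable subset, check against Metropolis-Hastings, which should give almost identical estimates.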